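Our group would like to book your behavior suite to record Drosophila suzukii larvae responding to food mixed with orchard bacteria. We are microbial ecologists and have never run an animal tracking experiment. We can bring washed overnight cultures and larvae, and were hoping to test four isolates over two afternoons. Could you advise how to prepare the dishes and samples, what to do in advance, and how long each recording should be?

Four isolates over two afternoons is realistic. I'd start with recordings of at least 2.5 hours, testing every isolate on both days with independent cultures.

1. Before booking, send us the isolate identities and biosafety status, and confirm containment arrangements for D. suzukii and how many dishes we can film together.
2. Stage larvae from a short egg collection, aiming for second or early third instars, since older ones leave food anyway.
3. Pour 90 mm dishes of LB or apple juice agar to an even depth the day before. Bring them at room temperature, with spares. Plain agar can erase avoidance of Erwinia carotovora (Ecc15), apparently because washed overnight cells need fresh nutrients to become repellent.
4. Resuspend cultures in the same buffer at matched density. Pilot an OD600 of 10 to 40, as low doses can act slowly. Mix 1:1 with one batch of smooth fruit puree, using buffer alone for controls.
5. Allow at least three dishes per treatment per day, each with a thin central food patch. Rest it on the agar for 30 minutes, then add ten rinsed larvae. Randomize positions, and label the sides so the view stays clear.
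6. Record at two frames per second for tracks, or one per minute for leaving counts, with a ruler in view.

Do a bench pilot the week before, counting larvae off the food hourly for six hours. The agar effect may differ with your isolates, puree and D. suzukii, so try both nutrient and plain agar, with Ecc15 as a likely positive control. If responses are slow, use longer time-lapse recordings. Send us a photo of a loaded dish too, because burrowed larvae are hard to track and the food may need thinning.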